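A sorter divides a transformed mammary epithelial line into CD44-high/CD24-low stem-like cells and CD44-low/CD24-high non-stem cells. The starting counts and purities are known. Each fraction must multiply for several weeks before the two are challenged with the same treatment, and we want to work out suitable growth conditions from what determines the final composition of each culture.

Let S and N be the numbers of living stem-like and non-stem cells. Flow cytometry reports the proportion p = S/(S + N).

In suspension, mammosphere medium raises p largely because N collapses. A rising p therefore cannot establish that stem-like cells have only stem-like daughters.

On adherent plastic in that medium, stem-like cells multiply but also feed N with epithelial progeny, so p falls within about two weeks. A cleaner sort reduces only the starting N and cannot stop this. In the companion flask, sorted non-stem cells fail to survive.

A usable condition must therefore meet two requirements in both flasks: live counts must rise, and p must stay near its starting value. Attached growth in DMEM:F12 (1:1) plus 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone can satisfy both for approximately a month. Sort above 99.5% purity and use that whole recipe, since serum alone is not proven responsible.

Because reports from different laboratories disagree, measure live counts and p weekly and at treatment.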